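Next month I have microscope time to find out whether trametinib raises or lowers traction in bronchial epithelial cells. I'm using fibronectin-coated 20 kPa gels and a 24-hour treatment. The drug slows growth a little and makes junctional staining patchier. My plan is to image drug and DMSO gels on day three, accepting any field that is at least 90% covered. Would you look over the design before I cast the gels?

Replace the 90% cutoff with two separate targets, about 80% covered and entirely gap-free, for both DMSO and trametinib. Controls can pull two to three times harder before closure than after it, while MEK-inhibited cells may sit between those levels throughout. Your cutoff could blend opposite effects, and matching at one coverage would reveal only one of them.

Use a pilot to find four seeding densities that hit those targets on day three, after 24 hours of treatment. The drug gels will probably need extra cells. Include intermediate coverages, since support for this pattern is slim and your cells may differ.

Then image all four conditions in each session, with two or three gels apiece, on at least three independent occasions. Record cell density and root mean square traction under the cells, with fixed reconstruction settings.

Average by gel and session. Report ln(trametinib/DMSO) for each target, plus the closed-minus-open difference and its confidence interval. Show the absolute values as well. If DMSO drops while trametinib stays convincingly level and above noise, conclude that treated cells lack the drop at confluence.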